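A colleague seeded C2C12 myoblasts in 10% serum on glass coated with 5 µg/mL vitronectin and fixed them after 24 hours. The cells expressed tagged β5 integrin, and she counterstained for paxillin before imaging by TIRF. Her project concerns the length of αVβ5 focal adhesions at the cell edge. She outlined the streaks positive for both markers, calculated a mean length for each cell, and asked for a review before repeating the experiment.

Her preparation suits her question, and she should repeat it as planned.

A short culture on vitronectin causes trouble when the goal is large, non-canonical αVβ5 networks. Those take about ten days to develop on that coating, so someone needing them within three days would use fibrillar collagen I and identify them by integrin and stonin1.

She is measuring focal adhesions, however, and these are just what C2C12 cells make after one day on vitronectin. The slow arrival of networks costs her nothing, and she has no reason to change the coating or extend the culture.

Her markers are also appropriate. Tagged β5 identifies the integrin, while paxillin distinguishes focal adhesions from non-canonical structures, which lack it. Requiring both signals therefore selects the objects she wants.

For the repeats, she should keep the coating concentration, fixation time, imaging settings and thresholds constant. She can measure the long axis of each double-positive streak, average within each cell, and summarize the results across independent cultures.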